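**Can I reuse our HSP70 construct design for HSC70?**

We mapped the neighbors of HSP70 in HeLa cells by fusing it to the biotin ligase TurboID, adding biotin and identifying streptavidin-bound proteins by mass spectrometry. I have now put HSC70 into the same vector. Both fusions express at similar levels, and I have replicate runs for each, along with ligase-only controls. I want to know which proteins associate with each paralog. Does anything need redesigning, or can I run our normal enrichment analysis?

**Best answer**

Your baits are fused to a biotin ligase and carry no fused ubiquitin, so you can keep the constructs and run your normal analysis.

Carrying a design over from HSP70 to HSC70 is risky in ubiquitin-activated interaction traps, where ubiquitin on the bait's C terminus bonds covalently to partners. There, wild-type ubiquitin can work for HSP70 yet leave HSC70 with essentially no hits, probably because chains built on lysine 48 send the bait and its catch to the proteasome. Those baits should all be built with K48R ubiquitin. Your fusions have no such residue to replace.

Proceed as usual:

1. Confirm on a streptavidin blot that both fusions label proteins when biotin is added. Check that the ligase-only control occupies the same compartments as the baits.
2. Remove decoy matches and common contaminants, log-transform the intensities and check that replicates agree.
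3. Normalize the samples and handle missing values by the same rules for both baits. Flag proteins whose enrichment rests mostly on imputed values.
4. For each protein, subtract the mean log2 intensity in the ligase-only samples from the mean in the bait samples. This accounts for naturally biotinylated proteins and nonspecific labeling.
5. Test the differences with your usual procedure, such as a moderated t-test, and control the false discovery rate at 5%.
6. Compare the baits directly for proteins enriched with either one. Passing the cutoff for one and narrowly missing it for the other does not establish a preference.
7. Look for familiar partners such as HOP, HIP and HSP90, and favor candidates that recur in independent experiments.

Read the results as lists of nearby proteins, since biotin labeling does not prove direct binding. A reproducible difference between the paralogs is worth following up in the ordinary way.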